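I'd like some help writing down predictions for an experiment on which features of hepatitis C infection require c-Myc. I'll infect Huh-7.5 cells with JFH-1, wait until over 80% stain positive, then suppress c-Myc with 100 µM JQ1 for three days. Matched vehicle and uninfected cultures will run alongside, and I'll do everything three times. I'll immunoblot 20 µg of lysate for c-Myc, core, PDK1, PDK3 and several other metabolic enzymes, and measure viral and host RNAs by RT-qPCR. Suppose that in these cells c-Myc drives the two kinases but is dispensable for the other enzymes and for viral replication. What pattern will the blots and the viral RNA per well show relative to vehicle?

Your hypothesis alone predicts less c-Myc, PDK1 and PDK3, with everything else unchanged, but that requires JQ1 to leave the cells otherwise intact. It usually suppresses c-Myc at roughly 0.1 to 1 µM, so 100 µM is at least a hundredfold higher. JQ1 displaces BET proteins from many genes besides MYC, and three days at this dose should cause broad transcriptional disruption, growth arrest and probably substantial death. Matched vehicle won't correct for that, and uninfected cultures can reveal the damage but cannot remove it.

Viral RNA and core are made in living cells, so their amounts per well depend on how many remain. Dying cells detach, and their contents degrade or leave with the medium and washes. Meanwhile, vehicle cultures can go through roughly one or two doublings, space and infection permitting. Arrest alone could therefore leave two to four times fewer cells, and death would widen the gap, even with normal replication in each survivor.

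Loading 20 µg then hides that loss, because you are sampling equal protein from whatever stayed attached. Long-lived enzymes may look fairly normal while short-lived proteins fall, regardless of c-Myc dependence. Equal RNA input hides cell loss in the same way, and JQ1 may shift your reference transcripts too.

I would predict viral RNA per well well below vehicle, probably by severalfold or more. If you recover enough lysate, c-Myc, PDK1 and PDK3 should be low, but core and the other enzymes may also fall, to an extent that can't be predicted. That pattern would not show that the virus needs c-Myc. Titrate JQ1 from about 0.1 to 2 µM, choose the lowest dose that suppresses c-Myc with good viability, include inactive (−)-JQ1, and report viral RNA per viable cell as well. Then confirm with MYC knockdown, where you should see the kinases fall while core, the other enzymes and viral RNA per cell hold steady.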